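A plankton ecologist would naturally assume that if the symbiont Richelia glows orange in one diatom on a filter, diatoms without that glow are empty. Yet in some blooms of one host it glows red, like the surrounding chloroplasts, and goes uncounted. More filters would only repeat the error, because success with one form cannot validate a zero for another.

**Apply the idea**

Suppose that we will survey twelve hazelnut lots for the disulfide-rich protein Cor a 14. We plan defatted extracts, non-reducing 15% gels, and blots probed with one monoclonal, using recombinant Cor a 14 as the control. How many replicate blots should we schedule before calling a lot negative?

Every replicate would rely on the same narrow signal, so any blind spot would recur each time.

| Role | Plankton | Hazelnut |
|---|---|---|
| Signal | Orange glow | Monoclonal binding |
| Reassuring positive | Symbiont in another host | Recombinant protein |
| Form at risk | Red symbiont | Natural protein |

We could thus obtain perfectly reproducible false negatives. That is only a suspicion for hazelnut, but it has a close precedent. Monoclonal 1C4 can miss natural Ara h 2 from roasted peanuts unless the sample is reduced, although it detects non-reduced recombinant. The cause is unknown, and other antibodies require intact disulfides, so neither condition can be assumed to work.

Schedule a pilot before choosing a replicate number. Prepare natural and recombinant Cor a 14 with and without 75 mM DTT, heat at 95 °C for 10 minutes, and load 2 µg per lane, keeping the treatments apart. Confirm the protein's presence on a Coomassie duplicate. Replicate the survey only under a condition that reveals the natural protein.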